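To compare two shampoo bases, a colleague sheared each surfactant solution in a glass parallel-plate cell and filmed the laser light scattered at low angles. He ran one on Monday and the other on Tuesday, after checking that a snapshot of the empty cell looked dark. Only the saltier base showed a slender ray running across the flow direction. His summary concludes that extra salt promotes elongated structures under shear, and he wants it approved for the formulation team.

The conclusion needs one more control. Your dark snapshot tested a single spot on the lower plate, and another spot might generate that ray with no shampoo present. Crossing the polarizers would not rule this out. The apparent salt effect could thus reflect which glass was illuminated.

Please empty the cell and step the lower plate through a revolution, saving an image at each stop with the original optical and camera settings. If rays turn up, clean the glass and optics and rerun both bases. For any that remain in the blanks, measure their angular width and drop those same sectors from both datasets before comparing intensity around a fixed ring. Subtracting your snapshot cannot correct something that varies as the plate turns. State the control and the dropped sectors under the figure.

Surfactant solutions can give true streaks, and there is too little evidence to say how frequent false ones are. I would accept a structural reading if all blanks lack the ray and it responds repeatably to shear after cleaning and reloading.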